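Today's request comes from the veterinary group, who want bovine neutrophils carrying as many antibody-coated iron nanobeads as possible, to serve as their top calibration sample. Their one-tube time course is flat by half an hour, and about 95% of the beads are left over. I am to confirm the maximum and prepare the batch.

Calling that plateau the maximum could leave me with half-loaded cells. Possibly only a few beads bind well, so the leftovers prove nothing. I'll incubate for 30 minutes at 4°C, pellet, discard the liquid and add fresh beads, taking parallel samples through one to five rounds. After washing, I'll measure iron per cell, with antigen-negative cells treated alike for background. The batch gets however many rounds it takes for specific loading to stop rising. I don't know that bovine cells behave this way, but round two should tell me.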